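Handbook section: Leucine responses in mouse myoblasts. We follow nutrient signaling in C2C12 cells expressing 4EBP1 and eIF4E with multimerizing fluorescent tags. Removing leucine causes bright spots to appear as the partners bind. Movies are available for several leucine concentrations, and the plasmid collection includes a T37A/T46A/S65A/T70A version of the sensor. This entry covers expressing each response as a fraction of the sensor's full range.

1. Build the upper reference by converting every 4EBP1 serine and threonine to alanine. The four-site mutant can still gain spots when mTORC1 shuts down, probably through additional phosphorylation sites. Using it in fed cells would set the ceiling too low and inflate your fractions.
2. Use Y54A/L59A as the lower reference, because it disrupts eIF4E binding and exposes background aggregation.
3. Include a version with only the four major sites left unmutated among its serines and threonines. A normal response shows that heavy substitution does not force clustering.
4. Expose all versions, including wild type and the four-site mutant, to vehicle or Torin1, starting at 50 nM for 12 hours. The evidence comes from one design in human lines and other labs' findings vary, so myoblasts need their own check.
5. Compare equally bright cells, since expression affects clustering. Keep the upper reference only if it is equally high in both treatments.
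6. Using percentages of spot-positive cells, calculate (sample − lower)/(upper − lower) within each brightness bin.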